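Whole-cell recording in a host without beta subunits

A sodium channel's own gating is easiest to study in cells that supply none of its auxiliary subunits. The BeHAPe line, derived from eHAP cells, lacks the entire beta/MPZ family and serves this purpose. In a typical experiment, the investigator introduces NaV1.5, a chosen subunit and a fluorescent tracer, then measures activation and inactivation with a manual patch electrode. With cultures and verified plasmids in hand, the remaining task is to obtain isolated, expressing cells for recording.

A hurried attempt may suggest that the pipettes are faulty or the line cannot be patched. Often the preparation is responsible: fresh medium and trituration, both routine for HEK293 cells, cause BeHAPe membranes to form blebs that obstruct gigaohm seals. Conditioned medium and low shear are the chief remedies.

1. Begin more than a week ahead. Grow cells to confluence in IMDM with 10% serum and culture them for another week. Filter this conditioned medium at 0.22 µm and store it at 4°C.
2. Obtain the larger diploid cells, which arise spontaneously, by sorting on forward and side scatter. Avoid Hoechst, which is toxic to them.
3. Reverse-transfect with a GFP tracer, expecting roughly 30% efficiency.
4. After 24 hours, detach with Versene, then wash and resuspend in conditioned medium.
5. Immediately pass the suspension through 10 µm nylon mesh, and pipette gently and sparingly. A 35–40 µm strainer lets clusters through.
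6. Seed several 35 mm tissue-culture plastic dishes sparsely in conditioned medium, trying several dilutions. Pilot coverslips before relying on them.
7. Record 12–16 hours later, or at most 24, within 36–48 hours of transfection.
8. Transfer one dish at a time to bath solution. Complete sealing, stabilization and any drug application in about 30 minutes, even if that means one cell per dish.
9. Select smooth cells of similar fluorescence and use 1.5–2 MΩ pipettes. Accept 5–10 pF capacitance, 1–12 nA currents, access resistance below 6 MΩ and compensation above 90%. Because cells are selected on expression, current density cannot measure trafficking.

If blebs are widespread, review the medium, pipetting and bath time first. These measures help only partly and rest on one laboratory's qualitative observations. Versene and overnight recovery are working practice, with no established advantage over trypsin or same-day plating. Estimate daily yield from a pilot session.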